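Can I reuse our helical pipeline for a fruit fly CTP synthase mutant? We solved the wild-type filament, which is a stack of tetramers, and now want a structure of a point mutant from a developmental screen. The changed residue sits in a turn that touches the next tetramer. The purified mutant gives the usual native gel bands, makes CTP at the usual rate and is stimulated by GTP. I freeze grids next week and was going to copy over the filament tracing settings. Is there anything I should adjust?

Set up to pick free tetramers first, because your mutation touches the neighboring block. An enzyme that can work without polymerizing may keep its activity and regulation after losing its filaments. Native gel bands do not establish that long filaments exist on a grid, either. A tracer could therefore skip nearly all your protein.

1. Confirm the residue's role in your filament model. Backbone contacts count, as does a change in orientation on assembly, even outside the main contact region.

2. Melt mutant and wild type side by side, adding a nonpolymerizing control if you have one. Calculate ΔTm = Tm(mutant) − Tm(wild type). A drop of several degrees strengthens the warning, but there is no cutoff, since a destabilized domain also melts early. For enzymes whose autoinhibition is relieved by heat, also compare half-activation temperatures after preheating.

3. Blob-pick at the dimensions of one tetramer, with a box 1.5–2 times its longest axis. If you measure 120 Å, use 180–240 Å. Add a larger pick for pairs of tetramers, and impose no helical symmetry.

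4. Inspect raw micrographs and reference-free classes. Bring back your tracing settings only if you see filaments.

5. If you see none, compare with wild type frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help separate weak association from damage on the grid.

6. Screen each nucleotide mixture separately, checking solubility before freezing. A ligand may bring back some filaments or precipitate the protein.

This advice rests on preliminary imaging of a different enzyme, and some interface mutants do still polymerize. Your matched grids will show which kind you have, although they will not tell you what happens in the fly.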